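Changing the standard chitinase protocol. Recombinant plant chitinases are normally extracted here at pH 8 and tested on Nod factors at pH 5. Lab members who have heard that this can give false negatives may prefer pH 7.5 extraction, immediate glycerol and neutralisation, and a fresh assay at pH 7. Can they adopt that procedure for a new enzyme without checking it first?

No, although a pH 7 assay should always be included. The standard procedure can overlook Nod factor cleavage even when oligomers are digested. The alternative works for MtCHIT5b, but another chitinase will not necessarily benefit.

1. Share one pellet between the two purifications, to exclude differences between cultures.
2. Promptly supplement the pH 7.5 eluate with glycerol and 500 mM sodium acetate, pH 4.0, at one and 0.47 eluate volumes respectively. This yields a neutral stock, which is used fresh to be on the safe side.
3. Give equal quantities of each preparation 12 hours with substrate in pH 5 acetate and in pH 7 phosphate. These four combinations show which change, if any, helps.
4. Run empty-vector and chitin-oligomer controls to check for background and for working enzyme.
5. Follow up blanks with more enzyme, further Nod factors and MtNFH1 or another established hydrolase, since true resistance and missed activity look alike.

Switch where a change uncovers cleavage, and otherwise leave the standard protocol in place.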